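Three scans at an intensity of 100 is what one mass spectrometry program demands, by default, before accepting a signal. On some instruments, a compound's main ion passes while the weaker relatives needed to establish its mass disappear.

Biophysicists timing molecular motors often accept only those whose attached beads trace clear rings. Many turning motors give blurred tracks, however, and leaving them out can lower the estimated speed. Both criteria suit showpiece examples and exclude real but untidy ones.

**Exercise**

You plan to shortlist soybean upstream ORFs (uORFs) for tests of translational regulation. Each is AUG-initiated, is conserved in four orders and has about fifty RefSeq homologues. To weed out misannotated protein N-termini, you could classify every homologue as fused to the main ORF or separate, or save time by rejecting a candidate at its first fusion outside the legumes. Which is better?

**Solution**

The shortcut demands a spotless record, and such demands selectively remove true cases of an irregular kind. A regulator with some fused splice variants corresponds to the weak ion or blurred track, and would be misfiled as a protein fragment.

Classify every homologue. Genuine regulatory uORFs can be fused in around a quarter of transcripts, even in distant lineages. Set a candidate aside at a fused fraction of 0.3 or more, an empirical limit that spares the known plant families. With fifty homologues, that means fifteen fusions. A candidate with thirteen remains unresolved and should be tested.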